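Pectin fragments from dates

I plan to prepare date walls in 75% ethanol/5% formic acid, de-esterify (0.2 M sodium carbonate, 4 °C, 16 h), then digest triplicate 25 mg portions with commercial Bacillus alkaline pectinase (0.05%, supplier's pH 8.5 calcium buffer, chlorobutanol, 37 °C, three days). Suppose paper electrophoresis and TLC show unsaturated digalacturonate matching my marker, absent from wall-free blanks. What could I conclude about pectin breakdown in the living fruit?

Your inference needs the 4,5-double bond to have formed in the fruit, with the digest merely releasing it by hydrolysis. However, Bacillus alkaline pectinase is normally pectate lyase, and the pH 8.5 calcium buffer points the same way. It creates that double bond at every cut, typically yielding unsaturated dimers and trimers, and your carbonate step gives it its preferred substrate.

Compare the rough amounts. If homogalacturonan makes up 10–20% of the wall, 25 mg contains about 15–30 µmol of galacturonate residues. One cut per hundred to thousand residues in the fruit would leave about 0.02–0.3 µmol of unsaturated ends. Even a feeble 0.01 µmol per minute of added lyase could make about 40 µmol of cuts in three days, enough to exhaust the accessible substrate. You would get micromoles of product, swamping any native contribution. The wall-free blanks stay clean simply because they contain no pectin.

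Carbonate could also cause chemical β-elimination, but at 4 °C ester hydrolysis is much faster and removes the esters that promote it, so this is minor.

You could conclude that the walls contain homogalacturonan, but nothing about its breakdown in the living fruit, since intact pectin would give the same spot. Digest instead with Driselase or purified endopolygalacturonase near pH 5. Driselase is a mixture, but appreciable lyase activity is unlikely in that acidic buffer. Confirm this with polygalacturonate, which should give only saturated products, and use briefly lyase-treated polygalacturonate as the positive control. Unsaturated dimer from dates would then support lyase action in the fruit.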